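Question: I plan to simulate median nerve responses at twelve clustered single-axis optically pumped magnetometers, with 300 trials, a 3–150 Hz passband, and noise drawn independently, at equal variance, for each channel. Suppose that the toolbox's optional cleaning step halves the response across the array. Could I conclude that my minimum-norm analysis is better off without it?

Best answer: You'd be rejecting a correction for what it costs in signal, which can mislead, because it may take away an even larger share of noise. Assuming that your option is first-order homogeneous field correction, that happens with real clusters in passive shields: amplitudes halve, yet the signal-to-noise ratio improves.

That gain needs interference shared across sensors, however, and your channels have none. Removing three of twelve dimensions from independent, equal noise leaves √(9/12), or about 87%, of its amplitude. Keeping half the response therefore leaves you with under 60% of your original ratio.

So yes, for this simulation the smaller response is a real loss. Leave the option off and run your analysis as usual.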